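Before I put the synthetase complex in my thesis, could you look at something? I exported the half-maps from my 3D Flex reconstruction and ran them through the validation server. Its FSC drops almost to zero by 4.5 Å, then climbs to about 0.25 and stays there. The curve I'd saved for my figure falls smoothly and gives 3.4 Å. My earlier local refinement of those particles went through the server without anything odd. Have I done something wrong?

Probably not, but hold off on quoting 3.4 Å. An FSC that rebounds to a plateau means the half-maps share something artificial. With 3D Flex, I'd first suspect overfitted background noise, possibly from the deformation model used for both halves, though a common mask or mesh boundary could also do it. Your clean local refinement points to the Flex step too.

Your saved curve was probably tightly masked, whereas the server generally uses the maps as supplied. Masking hides correlated noise in the solvent, and phase randomization only corrects for the mask's own effect, so a clean masked curve doesn't clear the map.

First confirm that you uploaded the unfiltered, unsharpened halves from the job that produced your figure. View slices at high contrast, looking for gritty solvent or a sharp edge with flat solvent beyond it. Then calculate both jobs' FSCs unmasked and with the same soft mask lying inside any such edge. If only Flex rebounds, distrust its detail from about 4.5 Å onward, since it's unclear whether the protein density is affected too. You can also rerun with a roomier mesh and higher rigidity, then recheck.

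For the thesis, the safe course is to use the local refinement for your resolution claim and model, and 3D Flex for motion and any mobile domains it improves. If the discrepancy remains, filter the Flex map to those domains' local resolution or slightly coarser, staying well short of 4.5 Å. Fit known or predicted structures without interpreting side chains, then refine the full model against the local refinement with reference restraints. Show both curves and say which map supported each region.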